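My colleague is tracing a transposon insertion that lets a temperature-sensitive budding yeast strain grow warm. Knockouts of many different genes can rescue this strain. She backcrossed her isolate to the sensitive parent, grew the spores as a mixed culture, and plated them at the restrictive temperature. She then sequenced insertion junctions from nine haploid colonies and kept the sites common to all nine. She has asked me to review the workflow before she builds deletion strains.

The final filter should be rerun. The warm plates select every suppressor, including spontaneous ones that arose during growth, and many genes offer a route to rescue. A colony can therefore thrive without the original insertion. The same thing happens in CMS-S maize, where only restored pollen functions and each cross selects new fertility restorers. Resequencing cannot repair a real absence.

Start by keeping sites found in at least eight colonies, even if others appear in all nine. With independent exceptions at an assumed rate of 3%, the strict rule loses the cause with probability 1 − 0.97^9, or about a quarter. Allowing one absence cuts that to about 3%. The rate in this strain is unknown and could be far lower, so she should genotype additional colonies. Colonies from one culture may also share a single new mutation.

She should confirm any noncarrier by PCR, cross it to a carrier, and dissect tetrads at the permissive temperature. Regular recovery of temperature-sensitive spores shows that the suppressors lie at different loci, so the candidate survives. Their absence across many tetrads counts against it.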